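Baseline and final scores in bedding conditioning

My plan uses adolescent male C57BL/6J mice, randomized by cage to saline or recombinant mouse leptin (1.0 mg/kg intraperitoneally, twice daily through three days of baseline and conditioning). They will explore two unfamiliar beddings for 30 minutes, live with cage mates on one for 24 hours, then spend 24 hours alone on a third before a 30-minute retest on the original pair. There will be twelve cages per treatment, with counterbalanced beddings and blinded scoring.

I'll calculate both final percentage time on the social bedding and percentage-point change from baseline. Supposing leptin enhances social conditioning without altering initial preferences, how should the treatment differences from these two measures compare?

The two treatment differences should be about the same in size and direction, both favouring leptin.

The difference in change scores equals the difference in final scores minus the difference at baseline. With randomization and no effect on initial preference, the expected baseline difference is zero. For illustration, if both groups start at 50% and finish at 58% with saline and 68% with leptin, the final difference is 10 percentage points. The changes are 8 and 18 points, which also differ by 10. In your actual data, the estimates will differ by exactly whatever baseline imbalance arises by chance.

Too little active leptin could shrink the effect, but you are supposing that conditioning is enhanced, and both measures use the same retest. Weaker exposure would reduce both differences equally, so it has no bearing on their agreement.

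Their precision can differ. Subtracting baseline removes stable individual bedding preferences but adds the noise of a second measurement. If baseline and final scores have similar variances, change scores are more precise when the correlation between them exceeds about 0.5, and final scores are more precise below that.

For the primary analysis, model the final percentage with treatment as the predictor and baseline as a covariate. Use cage means or a cage random effect, since you have twelve independent units per treatment. Report both simple measures alongside it, expecting all three to estimate the same leptin effect.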